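If a fly neuron branches alike with a synaptic blocker and with its inactivated version, it is tempting to conclude that neither did anything. But the inactivated protein can itself nudge branching, possibly because some activity survives, and so mask a small effect.

Worm researchers face a similar trap with L-glucose, a mirror-image sugar used as an osmotic control. It can trigger the same response as ordinary glucose even when osmosis isn't responsible. In either field, a tie can mean that both sides are active.

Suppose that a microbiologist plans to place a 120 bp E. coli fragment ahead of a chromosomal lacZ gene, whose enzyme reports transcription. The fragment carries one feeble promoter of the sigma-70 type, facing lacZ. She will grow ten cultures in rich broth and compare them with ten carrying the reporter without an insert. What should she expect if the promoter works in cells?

She too could get a tie. Her empty reporter makes some enzyme, and can give about 5 Miller units where an insert with no working promoter gives about 2. Inserted DNA may block transcription arriving from upstream, although the cause is unproven and the gap may differ elsewhere. A real promoter could thus look absent in all ten cultures.

Her proper baseline is the same fragment with one disabling change in the promoter's −10 recognition element, adenine to thymine at −11. Assayed alongside the others, that mutant should read reproducibly below the intact fragment if the promoter works. Without it, she can report a tie only as unresolved.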